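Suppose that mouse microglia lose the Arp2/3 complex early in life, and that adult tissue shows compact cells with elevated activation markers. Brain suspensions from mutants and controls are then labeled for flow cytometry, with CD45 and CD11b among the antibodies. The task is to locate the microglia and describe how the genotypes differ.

View the full CD11b range among live, single CD45-low cells before setting any cutoff, having excluded other leukocyte lineages. The reason is that a marker identifies a population only if its members keep expressing it. Here some microglia can retain CD11b while others largely lose it, and reactive appearance need not bring higher CD45. The resulting mixture produces two peaks in one CD45 band, of which conventional gating captures only the brighter. Therefore, gate each peak present and calculate dim/(dim + bright) for every mouse. Support comes from one knockout model, so verify the loss in PU.1-co-stained tissue.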